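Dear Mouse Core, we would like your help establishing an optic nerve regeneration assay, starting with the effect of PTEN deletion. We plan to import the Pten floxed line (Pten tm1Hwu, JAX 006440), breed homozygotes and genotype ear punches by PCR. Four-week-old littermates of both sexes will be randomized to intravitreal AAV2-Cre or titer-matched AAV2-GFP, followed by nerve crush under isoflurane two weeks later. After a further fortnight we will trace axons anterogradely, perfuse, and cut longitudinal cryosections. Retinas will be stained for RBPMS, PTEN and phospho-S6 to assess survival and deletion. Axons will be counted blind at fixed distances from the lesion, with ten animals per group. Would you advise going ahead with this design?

Thinking through the biology first, I ask whether PTEN will be gone by the time of injury. This allele allows Cre to remove exon 5, which encodes the phosphatase core, and intravitreal AAV2 transduces ganglion cells well. Two weeks is a reasonable interval for deletion, and another two should allow measurable regrowth. Ear punches establish only the inherited genotype, but PTEN and phospho-S6 staining alongside RBPMS will test deletion in the relevant cells. Randomizing homozygous littermates also makes strain background an unlikely source of a group difference.

Lens injury during injection can itself stimulate regeneration. However, both groups receive the same injection at matched titer, so I would expect occasional outliers rather than a consistent false effect. Better survival after deletion could also raise axon counts, but the RBPMS data will help you interpret that contribution.

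What could give a wrong answer despite perfect retinal staining? An incomplete crush leaves spared axons that take up tracer and resemble regeneration. These usually run straight through the lesion and far along the nerve, whereas regrowing fibers are tortuous and dwindle with distance. Your longitudinal sections and counts at fixed distances should make that distinction visible, and randomization should spread surgical failures across groups.

That leaves the tracer, which you have not specified. GFP will fill axons in the control group alone. With a green tracer, GFP in axons or persistent fragments could inflate control counts and reveal group identity to the person counting. The retinal checks would not detect this, although it is easily avoided and you may already have allowed for it.

I would advise going ahead with this design, with the single precaution of using a red or far-red tracer, such as labeled cholera toxin B, and counting only in that channel. I am fairly confident that it will detect the effect of PTEN deletion, with crush consistency the main remaining risk.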